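Energy transfer in tiny metal wells is meant to report when one protein binds an anchored molecule: the protein's dye brightens as its partner's dims. Yet protein stuck to the well also adds brightness, creating false events unless the dimming is required too. What I take from this reading is that material held by the apparatus can pass for material held by the target.

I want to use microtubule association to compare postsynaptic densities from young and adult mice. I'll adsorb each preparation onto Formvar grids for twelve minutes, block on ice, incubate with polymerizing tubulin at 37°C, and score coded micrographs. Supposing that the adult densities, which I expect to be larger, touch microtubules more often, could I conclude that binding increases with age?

My targets also sit on a support that shares their field of view. Any such expanse can gather molecules through many feeble attractions, and the target gets the credit. Here the film is the well wall, and stranded microtubules are the stray protein. Both ages could read high, and larger particles would meet more microtubules by accident, so I might invent a developmental change. A fixed image has no equivalent of dimming to pick out real binding, so I must reduce the sticking itself.

Cold blocking alone can leave Formvar adhesive to microtubules at 37°C. I'll therefore add a second block before the tubulin, using 10% goat serum with protease inhibitors for 15 minutes at 37°C. I'll interpret the age difference only once sample-free grids are nearly empty and each age has been compared with size-matched latex beads given both blocks.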